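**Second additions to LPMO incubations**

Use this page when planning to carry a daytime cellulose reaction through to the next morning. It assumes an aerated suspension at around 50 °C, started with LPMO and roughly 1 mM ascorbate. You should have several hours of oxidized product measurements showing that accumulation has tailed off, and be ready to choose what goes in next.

1. **Check two successive time points.** Matching values establish a real stop.
2. **Compare product with initial ascorbate, allowing for fiber-bound product.** The cost is about one for one, so a yield of half or less means that reductant may survive despite hours of heat.
3. **Give one aliquot only fresh copper-loaded LPMO, at the starting dose.** This is the key step, because the protein can expire before its supplies do. Automatically including ascorbate can reduce output, probably through peroxide injury.
4. **Prepare four comparison aliquots.** Use no addition, ascorbate, ascorbate with LPMO, and ascorbate with cellulose, also at starting doses. These expose other shortages.
5. **Analyze after about 20 hours.** Filter, apply endoglucanase to simplify the products, and chromatograph the oxidized dimers and trimers. Adjust for dilution so that gains are comparable.
6. **Choose LPMO alone if it restarts the reaction, unless ascorbate improves it.** Recheck at every round, because the reserve is finite.

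Support for this practice comes from a narrow range of conditions, so verify it whenever the enzyme, substrate, reductant or free copper level changes.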